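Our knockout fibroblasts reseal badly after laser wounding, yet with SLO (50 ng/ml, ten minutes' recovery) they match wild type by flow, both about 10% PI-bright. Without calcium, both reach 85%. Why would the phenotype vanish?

Your flow assay may be hiding a partial defect. Slightly leaky cells take up only a little PI, so they can shift the dim peak or form a shoulder without entering the bright gate. That doesn't happen in every system, so check by overlaying your existing histograms with each line's no-toxin control. Regate at about the 99th percentile of that negative peak, and report intermediate and bright cells separately.

Then rule out a missed delay. Laser imaging measures speed, while ten minutes of recovery lets slow cells catch up. Return samples to ice at 1, 2, 5 and 10 minutes after warming and then add PI, or image FM1-43 entry during SLO treatment.

The dose may also be too gentle to strain repair. Try 25, 50, 100, 200 and 400 ng/ml at matched cell numbers with 1 to 2 minutes of recovery, looking hardest where wild type mostly reseals but is beginning to fail. Keep the floaters and use counting beads so that disintegrated cells don't go unnoticed.

Your protein may also be needed for only one kind of wound. A laser tears a large hole that needs patching and cytoskeletal remodelling, whereas SLO makes small, protein-lined pores that are shed or internalized. A defect specific to large wounds is quite plausible, and your calcium-free control shows that both lines are being permeabilized and then repairing at least partly.

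If the lines still match across time and dose with the tighter gate, wound them by scraping or with glass beads. A defect there, corrected by re-expressing your protein, would make a good case that it is needed for repairing tears but dispensable for removing pores.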